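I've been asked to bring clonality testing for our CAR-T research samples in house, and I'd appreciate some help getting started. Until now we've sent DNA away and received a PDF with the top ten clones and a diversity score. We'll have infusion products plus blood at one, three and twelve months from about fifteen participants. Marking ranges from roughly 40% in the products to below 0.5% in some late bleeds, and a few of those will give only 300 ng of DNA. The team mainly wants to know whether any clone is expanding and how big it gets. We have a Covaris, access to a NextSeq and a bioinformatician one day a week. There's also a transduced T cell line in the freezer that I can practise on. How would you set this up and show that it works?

I'd use Covaris shearing and ligation-mediated PCR, following INSPIIRED or a similar published protocol, and size clones by their share of distinct unique molecular identifiers (UMIs) in the linker. Shear point counts work well for small clones, but a large one can exhaust the available fragment lengths and be underestimated even after statistical correction. Calculate read and shear point shares too, and suspect saturation if the top clone's shear point share is much the lowest. Adopting the protocol's pipeline will save your bioinformatician's time, though UMI counting may need adding. Check the primers against your vector map first.

The late bleeds set your limit. At 0.5% marking, 300 ng contains about 45,000 cells but only 225 marked ones, and you'll recover a fraction of those. You can detect a dominant clone, but say little about rare ones. Where cells are available, enriching CAR-positive cells from a larger draw helps most.

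Measure vector copies by ddPCR or qPCR in every sample. Use about 1 µg where possible, split across three independent libraries, and shear to 400 to 500 bp. Use UMI linkers, nested PCR and unique dual indexes, aiming for one to two million paired 150 bp reads per library with around 20% PhiX. Include untransduced DNA, water and a positive control in each batch, and prepare products apart from bleeds, since carryover mimics persistence.

For validation, derive two or three clones from your T cell line, map their sites and check the number against measured copy number. If a site is missing, try BWA-MEM with mapping quality and junction filters, since a strict whole-read identity cutoff can occasionally discard a real site in a cell line. Spike the clones into polyclonal transduced DNA at 1%, 5%, 20%, 50% and 75% of vector copies, then dilute with untransduced DNA to mimic 40%, 5%, 0.5% and 0.1% marking. Test 300 ng inputs on three separate days. Set criteria beforehand, such as clean negatives and estimates within twofold above your quantification limit, with tighter limits at 50% and 75%. Also rerun several samples the vendor has reported.

Report each clone's share with a confidence interval and the total molecules recovered, flagging samples with fewer than about 100. Multiply that share by vector copies per cell to estimate its level in blood, because a clone's share can rise while its numbers fall. Sites that track together may be one clone.

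Confirm apparent expansions by junction-specific ddPCR, reserving some DNA for this. For the scarcest samples with an already known suspect clone, I'd go straight to that assay.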